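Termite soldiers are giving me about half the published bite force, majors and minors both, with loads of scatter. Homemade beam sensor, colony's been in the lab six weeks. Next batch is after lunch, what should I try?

Check the beam's calibration at the exact spot where the termites bite. With both castes down by a similar factor, I'd suspect the rig first. On a cantilever with gauges near the base, biting halfway between the gauges and your calibration point gives half the reading, and varying contact position adds scatter.

Over lunch, hang known weights at the bite point, covering your expected range (1 g gives 9.81 mN). If they read low, recalibrate there. Either way, mark the spot or add a stop so that every bite lands on it. If they read correctly, work through these:

- The gape may be wrong, or the beam too soft. Force falls when the mandibles are nearly shut or stretched wide, so try two or three plate spacings per caste. If the beam visibly bends, shorten it and recalibrate.
- The soldiers may not be biting fully. Keep them with workers on damp paper at their rearing temperature, and test within minutes of removal. Provoke them with a brush to the antennae, and take the best of about five bites. Film these so you can reject glancing contacts.
- You may be missing brief peaks. Look at a raw trace, and if a peak has only a few points, turn off smoothing and sample at 1 kHz or more. The common HX711 board manages only 10 or 80 readings per second.
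- The colony may have declined over six weeks. This becomes likelier if the soldiers are sluggish or shrunken, or deaths are rising, and freshly collected ones are the test.

Use the first five or six soldiers this afternoon as a pilot, changing one thing at a time, and record head widths. Also reread the paper's methods, since summing both mandibles can give twice what your beam reads, and their soldiers may have been larger. If everything checks out and fresh animals give the same result, trust your values and report them with the calibration.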